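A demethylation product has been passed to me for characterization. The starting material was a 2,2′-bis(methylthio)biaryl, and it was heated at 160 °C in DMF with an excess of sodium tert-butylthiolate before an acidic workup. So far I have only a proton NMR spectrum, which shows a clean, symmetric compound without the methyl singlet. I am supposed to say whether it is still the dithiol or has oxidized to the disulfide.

It may be neither, because these conditions can eject one sulfur and leave mainly the dibenzothiophene, which is also symmetric and methyl-free. I must therefore count sulfurs before considering oxidation state. I will measure the accurate mass with soft ionization and compare it with the starting mass: minus 28.031 is the dithiol, minus 30.047 the disulfide, and minus 62.019 the dibenzothiophene. Meanwhile, strongly deshielded protons ortho to the biaryl bond would hint at the closed ring's bay region. Evidence for this reaction is limited, so I will let the formula decide.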